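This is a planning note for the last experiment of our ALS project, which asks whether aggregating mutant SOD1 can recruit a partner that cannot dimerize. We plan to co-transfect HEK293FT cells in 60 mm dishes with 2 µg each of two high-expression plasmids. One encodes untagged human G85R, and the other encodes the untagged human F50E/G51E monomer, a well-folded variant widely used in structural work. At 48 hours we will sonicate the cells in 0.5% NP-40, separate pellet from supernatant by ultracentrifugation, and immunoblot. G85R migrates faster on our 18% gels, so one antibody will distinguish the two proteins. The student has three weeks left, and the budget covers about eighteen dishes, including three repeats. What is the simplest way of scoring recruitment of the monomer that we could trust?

Can I simply score monomer in the pellet? Only if it stays soluble without G85R. Does being well folded in structural work guarantee that? No, because purified protein says little about folding during heavy expression. Dimerization stabilizes SOD1, and overexpression can outrun metal loading and chaperone capacity, so this variant might aggregate by itself.

Could co-transfection mislead me in the other direction? Yes, the plasmids may compete for expression, and a soluble partner might slow G85R aggregation. I would therefore measure the fraction pelleted for each protein, since a negative result means little unless G85R still aggregates.

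What about band identity? G85R's faster migration separates it, but endogenous human SOD1 may overlap the monomer. Dishes expressing G85R alone will reveal that background.

How would I spend the dishes? I would run four conditions: 2 µg monomer plus 2 µg empty vector, 2 µg G85R plus 2 µg empty vector, 2 µg of each together, and 4 µg monomer alone. The last asks whether extra SOD1 load is enough to drive the monomer into the pellet. Four conditions times three independent transfections use twelve dishes, leaving six for failures.

What would I trust? I would score the monomer's insoluble fraction as washed pellet divided by pellet plus supernatant, using unsaturated bands corrected for the proportion loaded. I would call recruitment only if this fraction is higher with G85R than in both monomer-only conditions in every repeat. Strictly, that shows G85R-dependent insolubility, which supports co-aggregation without proving contact.

I suspect some monomer will pellet alone, although I am unsure how much. My one precaution is to blot the first repeat before starting the others, and lower the monomer dose if it is already substantially insoluble, because a high baseline could hide recruitment.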